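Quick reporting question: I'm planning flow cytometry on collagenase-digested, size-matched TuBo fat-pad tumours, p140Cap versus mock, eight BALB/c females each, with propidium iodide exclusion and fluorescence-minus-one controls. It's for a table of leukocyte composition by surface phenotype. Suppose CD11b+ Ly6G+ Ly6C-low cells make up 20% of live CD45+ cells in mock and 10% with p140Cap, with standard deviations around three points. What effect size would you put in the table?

I'd put 10 percentage points lower with p140Cap, with a 95% confidence interval of about 7 to 13 points, and give the ratio of 0.5 alongside it.

With standard deviations of three and eight mice per group, the standard error of the difference is 3 × √(2/8), or 1.5 points. Multiplying by 2.14 for 14 degrees of freedom gives about 3.2 either side. The standardised difference is about 3.3, though percentage points are easier to read.

Does it matter that those markers can't separate neutrophils from granulocytic suppressor cells? It would if you were claiming suppressive function, but your table reports surface phenotype, which is just what the gate measures. The tumours are also size-matched and digested the same way, so I see no reason to discount the comparison.

Label the row "CD11b+ Ly6G+ Ly6C-low, % of live CD45+ cells" and enter mock 20 ± 3, p140Cap 10 ± 3 (mean ± SD, n = 8 each), difference −10 points (95% CI −13 to −7).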